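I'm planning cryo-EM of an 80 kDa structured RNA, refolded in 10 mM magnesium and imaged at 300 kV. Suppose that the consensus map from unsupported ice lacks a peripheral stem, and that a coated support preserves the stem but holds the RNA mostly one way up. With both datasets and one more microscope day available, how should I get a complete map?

A consensus is effectively a majority vote. Whenever unlike objects are averaged, the frequent kind sets the picture and the infrequent kind can disappear from it.

Your stemless map could thus understate how many whole RNAs are present, leading you to abandon useful orientations. This can happen with a small protein. For RNA it is only a suspicion, but checking takes no microscope time.

Use the supported classes to learn the stem's appearance. Reopen the whole unsupported stack, remove the dominant stemless classes, and repeat 2D classification with more classes, in preference to relying on 3D sorting. Look for sparse, detailed classes that include the stem. If they add orientations, merge them with the supported particles, and spend your day gathering more untilted images if needed. If they are missing or redundant, start the day with a 30–35° tilt test, which sacrifices signal but may improve the map.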